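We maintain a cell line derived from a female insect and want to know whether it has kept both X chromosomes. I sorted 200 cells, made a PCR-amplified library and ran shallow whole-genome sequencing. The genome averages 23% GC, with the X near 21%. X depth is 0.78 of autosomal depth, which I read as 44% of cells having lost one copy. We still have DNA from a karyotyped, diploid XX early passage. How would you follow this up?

I would sequence that early passage before concluding that any cells have lost an X. A mixture of XX and XO cells follows the same arithmetic as a pool of females and males, and it needs the same baseline. Amplification can disfavour very AT-rich DNA enough that a two-point GC deficit may remove around 30% of a chromosome's coverage. Your entire 22% shortfall fits within that.

Make replicate libraries from about 200 cells' worth of the XX DNA, copying your polymerase, cycle number, platform and alignment settings. Their mean X:autosome ratio is b. Provided the autosomes remain diploid and cells contribute equally, the fraction lacking one X is 2(1 − 0.78/b).

A baseline of 0.78 would mean no detectable loss, and only a baseline of 1 gives your 44%. Carry the replicate variation through the formula, since being 5% off in b can shift the answer by ten percentage points.

Support for this effect comes from a nematode, and findings differ between labs. Check your own case by plotting autosomal depth against window GC alongside running the controls.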